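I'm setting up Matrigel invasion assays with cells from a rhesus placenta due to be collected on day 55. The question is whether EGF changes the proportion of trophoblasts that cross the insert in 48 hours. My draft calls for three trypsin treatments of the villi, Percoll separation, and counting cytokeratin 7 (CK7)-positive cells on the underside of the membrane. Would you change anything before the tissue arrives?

At this stage of rhesus pregnancy, early and late trypsin harvests give quite different cultures that look equally pure by CK7. Following Percoll and attachment, your three treatments will give roughly 40% CK7-positive cells lacking vimentin, with about half the culture expressing both. Five further treatments give a pool in which over 90% are CK7-positive and lack vimentin. Stromal carryover stays at about 1%, so it is no reason to quit early.

The double-positive cells have yet to be identified, and although they might be trophoblasts, your count couldn't tell you which population had responded to EGF.

I would extend the draft to eight treatments at 37 °C. Start with two undisturbed 10-minute incubations, the first in 0.1% trypsin and the second in 0.2%. Then agitate in fresh 0.2% for 30 minutes, six times over, harvesting after each. Pool harvests 4–8, quench with 10% serum, filter and run your gradient. Plate some cells on collagen for a 24-hour CK7, vimentin and nuclear stain, and build the invasion assay on those last five harvests.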